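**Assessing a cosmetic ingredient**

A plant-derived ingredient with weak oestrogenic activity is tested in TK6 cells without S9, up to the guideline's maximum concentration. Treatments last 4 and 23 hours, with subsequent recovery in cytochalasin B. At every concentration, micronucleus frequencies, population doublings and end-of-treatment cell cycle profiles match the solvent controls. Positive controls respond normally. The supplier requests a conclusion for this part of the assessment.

Record the ingredient as negative under these conditions. One-day treatments can mislead with substances such as oestradiol that hold up the cell cycle, possibly because too few cells divide before washout. Such substances warrant 48 hours of contact, then roughly 23 hours in cytochalasin B.

Here, normal doublings and unchanged profiles show that cells kept dividing throughout treatment. Oestrogenic activity alone gives no reason to lengthen the schedule, and reaching the maximum required concentration makes the lack of toxicity acceptable. The standard interpretation applies, with metabolic activation assessed separately.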